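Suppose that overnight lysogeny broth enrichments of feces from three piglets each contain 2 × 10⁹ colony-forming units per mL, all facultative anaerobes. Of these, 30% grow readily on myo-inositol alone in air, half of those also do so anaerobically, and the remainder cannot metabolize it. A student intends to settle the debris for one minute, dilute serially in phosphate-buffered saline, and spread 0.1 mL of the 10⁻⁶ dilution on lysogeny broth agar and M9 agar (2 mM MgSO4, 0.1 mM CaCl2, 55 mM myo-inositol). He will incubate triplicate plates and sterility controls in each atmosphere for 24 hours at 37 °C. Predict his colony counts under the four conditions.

First we work out what lands on each plate: 2 × 10⁹ per mL × 10⁻⁶ × 0.1 mL gives 200 colony-forming units. All are facultative, so all can grow on lysogeny broth agar in either atmosphere. On inositol, we take 30% in air and half of that without oxygen.

Could carried-over broth let non-users form colonies? We transfer the equivalent of only 0.1 nL, containing a few nanograms of nutrients across the whole plate, which is far too little. Nor does settling cost us cells, since free bacteria sink only micrometres in a minute.

Is 24 hours enough? A visible colony needs roughly twenty doublings, or one about every 70 minutes. Minimal medium slows growth, particularly without oxygen, but we are told that these organisms grow readily on inositol under the respective conditions. We should therefore expect smaller colonies, with the anaerobic ones possibly pinpoints that need a lens or another day to confirm.

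For each piglet, we predict about 200 colonies per plate on aerobic lysogeny broth agar, 200 on anaerobic lysogeny broth agar, 60 on aerobic M9 inositol and 30 on anaerobic M9 inositol. The sterility controls should have none.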